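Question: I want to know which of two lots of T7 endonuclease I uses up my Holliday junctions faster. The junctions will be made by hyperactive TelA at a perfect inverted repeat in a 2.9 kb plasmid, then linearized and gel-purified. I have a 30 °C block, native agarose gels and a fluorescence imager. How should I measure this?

Best answer: With an atypical substrate, an enzyme may give unexpected products, and an assay tied to the expected ones will underestimate its activity. Your junctions are such a case. This nuclease converts them mostly to single arms instead of two-arm products, for unproven reasons and sometimes despite an asymmetric centre. That would matter if you wanted to learn how the arms were paired.

You only want to know how fast the junction disappears, though, and it leaves the slow band whether two strands are cut or four. An ordinary substrate-loss assay will do. Give equal amounts of junction equal volumes of each lot, stop samples with EDTA at intervals, and compare how quickly the slow band falls from its starting intensity.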